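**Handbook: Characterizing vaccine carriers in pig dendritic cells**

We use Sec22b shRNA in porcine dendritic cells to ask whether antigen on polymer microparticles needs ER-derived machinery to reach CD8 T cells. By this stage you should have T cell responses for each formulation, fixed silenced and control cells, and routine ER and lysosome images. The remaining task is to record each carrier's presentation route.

1. Counterstain Sec22b-labeled cells for IRAP and syntaxin 6, because silencing can strip away nearly all storage endosomes while routine images look healthy.
2. Take matched, unsaturated confocal stacks so that intensities are comparable.
3. Chart both markers against Sec22b per cell, since uneven silencing reveals dose dependence.
4. If both decline with Sec22b, record the route as unresolved. IRAP deficiency by itself accelerates phagosome maturation and lowers cross-presentation.
5. Confirm any decline by rescue with resistant Sec22b, because the evidence comes from a single hairpin in mouse cells and may not apply to pigs.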